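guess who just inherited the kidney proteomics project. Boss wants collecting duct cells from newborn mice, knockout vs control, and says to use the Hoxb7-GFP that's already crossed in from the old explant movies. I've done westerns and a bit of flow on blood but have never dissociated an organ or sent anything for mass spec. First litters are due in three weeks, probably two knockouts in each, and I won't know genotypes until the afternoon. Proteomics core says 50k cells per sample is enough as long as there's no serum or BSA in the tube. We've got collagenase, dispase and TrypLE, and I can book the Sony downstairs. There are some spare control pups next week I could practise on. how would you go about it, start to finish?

I'd sort each pup separately, freeze washed pellets, and aim for five knockouts and five littermate controls across at least three litters. Fix the age, say P1, so you can mark and genotype pups the day before. Record sex too.

Check the kidneys for GFP, remove the ureter and pelvis (also green), and mince each pair. Digest in 1 ml HBSS with calcium, 1 mg/ml collagenase, 1 U/ml dispase and 50 µg/ml DNase I (order this now) at 37°C for 20 to 30 minutes, pipetting every ten. If tubules persist, wash and add TrypLE for five minutes. Wash in cold PBS with 0.5% BSA and 2 mM EDTA, filter at 40 µm and add DAPI.

Use the Sony's 100 µm chip in purity mode, gating live GFP singlets against a GFP-negative kidney. Collect up to 100k into PBS in low-bind tubes to allow for losses. Wash twice in plain PBS (400 g, five minutes), leaving about 20 µl over the invisible pellet, and snap freeze. Submit everything together in randomised order.

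Next week, rehearse it all, checking yield per pup and aiming for over 90% purity, and send the core a pilot pellet to check depth and albumin carryover. If yield is short, pool within genotype, or ask about sorting straight into lysis buffer from a BSA-free suspension.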